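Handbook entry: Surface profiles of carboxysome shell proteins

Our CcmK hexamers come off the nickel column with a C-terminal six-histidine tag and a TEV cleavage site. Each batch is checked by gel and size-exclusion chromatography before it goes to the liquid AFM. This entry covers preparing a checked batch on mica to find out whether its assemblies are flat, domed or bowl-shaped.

1. Skip TEV cleavage. The tag and linker probably tether the sheet just above the mica, leaving it room to bend.
2. Use MES or phosphate at pH 6.5 without divalent cations. Mild acidity charges the histidines so that they bind the negative surface.
3. Deposit 50–100 ng and profile isolated islands, using bare mica as the height reference.
4. If nothing binds, try pH 6.0 before magnesium. Removing the tag can abolish adsorption, and restoring it with magnesium and extra protein can give flat sheets that hide curvature.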